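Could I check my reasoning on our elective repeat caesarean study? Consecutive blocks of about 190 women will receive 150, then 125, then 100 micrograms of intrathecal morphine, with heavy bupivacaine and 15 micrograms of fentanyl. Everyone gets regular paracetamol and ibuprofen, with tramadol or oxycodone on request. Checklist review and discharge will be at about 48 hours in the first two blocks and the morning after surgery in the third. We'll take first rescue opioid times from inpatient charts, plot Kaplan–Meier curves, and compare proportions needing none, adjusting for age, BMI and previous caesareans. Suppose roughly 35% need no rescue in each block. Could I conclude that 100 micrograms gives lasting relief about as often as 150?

No, you couldn't, because the 35% means something different in the third block. With 150 micrograms it means no rescue for about 48 hours, whereas with 100 micrograms it means no rescue until the next morning, roughly 18 to 26 hours after the spinal.

Would that missing day matter? It wouldn't if nearly everyone who was going to need an opioid had asked by the first morning. But intrathecal morphine gives roughly 12 to 24 hours of relief, sometimes longer, so these women go home just as it wears off and they start moving more. First requests on the second day are quite likely. A woman who needs oxycodone at 30 hours counts as a failure in the first block and a success in the third, since her inpatient chart has already closed.

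That bias favours the lowest dose. If the 150 microgram group is down to 35% at 48 hours, it might have been at, say, 50% the morning after surgery, when the 100 microgram group was already at 35%. Matching final proportions could therefore be hiding worse analgesia.

Can the analysis repair this? Adjusting for age, BMI and previous caesareans does nothing about unobserved hours. Kaplan–Meier curves help if you censor women at discharge, but the third curve then ends at about a day and says nothing about relief beyond it.

I would compare rescue use over a fixed window that everyone spends in hospital, perhaps 18 hours, bearing in mind that preparing for early discharge may itself change requests. To answer your question about lasting relief, follow all three blocks to 48 hours, using a medication diary and a phone call for those at home. Record pain scores and take-home opioid supply as well, so that having no tablets isn't counted as needing none.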